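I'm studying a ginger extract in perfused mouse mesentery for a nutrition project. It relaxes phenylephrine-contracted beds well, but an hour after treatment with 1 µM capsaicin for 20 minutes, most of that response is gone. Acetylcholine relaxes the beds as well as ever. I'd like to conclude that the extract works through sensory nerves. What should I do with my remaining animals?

Test endothelial nitric oxide (NO) separately first. Capsaicin releases calcitonin gene-related peptide, which can nearly abolish stimulated NO production within an hour while prostanoids keep acetylcholine relaxation normal. That evidence comes from rats, so check your mice.

In companion beds, apply 10 µM indomethacin to block prostanoids and 70 mM KCl, replacing sodium, to prevent hyperpolarization. Compare relaxation to 100 nM acetylcholine an hour after capsaicin or vehicle. If it falls while an NO donor still works, your extract may simply have lost its endothelial pathway. Meanwhile, write "capsaicin-sensitive."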